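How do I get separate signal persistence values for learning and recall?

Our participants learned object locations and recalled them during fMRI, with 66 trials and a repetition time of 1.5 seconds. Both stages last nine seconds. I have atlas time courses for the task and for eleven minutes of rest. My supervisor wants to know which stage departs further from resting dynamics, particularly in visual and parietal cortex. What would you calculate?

The usual approach is to paste each stage's volumes together, run detrended fluctuation analysis and compare the answer with untouched scans. The flaw is that pasting changes the answer. Task exponents typically climb, while cutting rest may lower its exponent a little, so the two end up close on average. Untouched scans are an unfair benchmark.

Cut your rest data too. Take 66 six-volume chunks and shuffle their order. For learning and recall, take six volumes from each onset and keep the trial order. You now have three series of 396 points per region.

Centre and cumulatively sum each one, remove quadratic trends in windows of length s, and call the root-mean-square remainder F(s). After averaging F(s) across sessions, fit its log-log slope over a short-scale stretch that is straight for all three.

Your supervisor needs learning minus chunked rest, recall minus chunked rest, and learning minus recall, for each visual and parietal region. Don't be discouraged if the whole-brain means barely differ, because individual regions can still separate the stages clearly.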